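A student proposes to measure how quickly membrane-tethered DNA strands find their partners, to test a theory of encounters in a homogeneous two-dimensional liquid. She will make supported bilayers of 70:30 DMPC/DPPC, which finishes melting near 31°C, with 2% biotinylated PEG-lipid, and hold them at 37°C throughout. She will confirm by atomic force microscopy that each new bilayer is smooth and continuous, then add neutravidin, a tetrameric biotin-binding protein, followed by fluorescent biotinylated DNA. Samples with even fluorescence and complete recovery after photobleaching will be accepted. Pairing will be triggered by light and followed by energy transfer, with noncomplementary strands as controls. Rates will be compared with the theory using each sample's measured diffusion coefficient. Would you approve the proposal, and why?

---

The comparison with theory only means something if the strands move in a homogeneous liquid, so I want to know whether that describes the finished sample. Could gel patches remain in the lipid mixture? At six degrees above the end of melting, held there throughout, that seems unlikely. Holes should appear in her microscopy, and noncomplementary strands should reveal nonspecific energy transfer.

But she checks smoothness before adding neutravidin. She is assuming that the protein leaves the membrane as she found it. What if it doesn't?

Taking roughly 0.6 square nanometres per lipid, 2% gives one biotin per 30 square nanometres. I know neutravidin's footprint is about that size, so at two biotins per protein it could cover around half the surface. That is hardly a dilute tether. It can also crosslink the anchors, and neutravidin has some tendency to aggregate. If the anchors have long saturated chains, as PEG-lipids commonly do, gathering them could recruit DPPC and stabilise ordered patches this close to melting. The DNA would sit on precisely those patches.

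Would her acceptance tests notice? Clusters tens of nanometres wide would look evenly fluorescent. Bleached regions could recover completely if clusters moved or exchanged components. Using the measured diffusion coefficient doesn't repair this, because it describes travel over micrometres, while pairing depends on local spacing and motion. Strands sharing a cluster could pair quickly and separated ones slowly, and she could mistake that for a failure of the theory.

The flexible PEG spacers may keep everything dispersed, so I can't call clustering a fact. Still, with this density of multivalent protein, I trust homogeneity too little to rest the conclusion on it, and none of her checks separates the two accounts.

I would withhold approval until she repeats the atomic force microscopy on fully assembled samples, with neutravidin and DNA, in liquid at 37°C, scanning gently and fast enough to catch mobile patches. If they are uniform, she can proceed. If domains appear, she should switch to directly lipid-anchored DNA before measuring rates.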